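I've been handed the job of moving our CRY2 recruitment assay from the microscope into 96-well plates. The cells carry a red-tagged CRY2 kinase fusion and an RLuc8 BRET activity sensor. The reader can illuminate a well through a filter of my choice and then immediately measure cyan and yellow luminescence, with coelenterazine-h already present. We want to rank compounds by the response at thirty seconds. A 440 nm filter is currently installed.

That filter suits CRY2, but it could dim the luciferase signal and inflate yellow/cyan for up to two minutes. My thirty-second reading might then mistake reporter suppression for kinase activity, and using plates won't change that photochemistry. I'll fit a narrow 490 nm filter and start with 100 ms at about 55 µW/cm², which should still activate CRY2. Those settings are unproven on this reader, so I'll confirm that the dose recruits the red tag, and require a flat ratio from identically flashed wells containing sensor and substrate without CRY2.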